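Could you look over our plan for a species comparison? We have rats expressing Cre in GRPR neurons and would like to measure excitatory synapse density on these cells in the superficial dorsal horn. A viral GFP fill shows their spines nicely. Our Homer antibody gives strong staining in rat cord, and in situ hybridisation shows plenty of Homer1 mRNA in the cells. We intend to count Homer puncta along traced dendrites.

I would add a Cre-dependent PSD95-tagRFP vector to your fill. In mice, Homer staining misses many synapses on these neurons despite normal message levels and strong staining nearby, so neither of your observations validates it. The cause is unknown, and I cannot say whether rats share the problem. A pilot will tell you.

1. Inject both vectors together. The mouse interval of roughly 18 days before perfusion is a starting point, but establish doses and coordinates for rats.
2. Stain for GFP and put Homer in far red, leaving red for the tag.
3. Choose dendrites carrying both constructs. One with Homer puncta but no tagRFP probably missed that vector.
4. Mark tagRFP puncta within the fill, then score the proportion lacking Homer. This estimates what your original plan would lose.
5. Unless Homer proves consistently clear, report tagRFP puncta per unit dendritic length.

Tagged PSD95 can itself alter synapses and may not reach them all. Check for apposed glutamatergic boutons, and compare spine density against rats given GFP alone.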